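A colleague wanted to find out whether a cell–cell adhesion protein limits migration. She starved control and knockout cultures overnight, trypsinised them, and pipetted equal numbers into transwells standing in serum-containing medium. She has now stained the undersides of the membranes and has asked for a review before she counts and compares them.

Most people would simply compare the counts, but trypsin removed the controls' junctions, so they may have crossed as freely as knockouts. She should repeat the assay, starving the cells on the insert. Seed about 120,000 cells/cm² so that they touch, and allow 12 hours without serum, insulin or IGF1 in either chamber. Then move the undisturbed insert over 10% serum. Support for this comes from one protein in melanoma, so she should confirm junctions by staining controls for α-catenin at transfer before believing any negative result.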